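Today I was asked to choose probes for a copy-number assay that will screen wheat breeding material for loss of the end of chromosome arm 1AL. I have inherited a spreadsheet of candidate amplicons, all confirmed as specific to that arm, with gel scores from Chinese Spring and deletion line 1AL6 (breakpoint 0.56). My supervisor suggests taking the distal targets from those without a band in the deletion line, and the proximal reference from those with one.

The reference worries me. I would normally read a band as proximal, but 1AL6 retains some sequences from the 0.61–1.00 bin, and PCR cannot tell where they sit. A distal reference could disappear together with my target and hide the loss.

I will rescore the candidates on 1AL1 (0.17) and 1AL3 (0.61), with several known distal markers, and verify that everything 1AL3 lacks is also missing from 1AL1. My reference must amplify in both, and my targets in neither. Evidence on 1AL6 is sparse, so I will run our lot alongside them.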